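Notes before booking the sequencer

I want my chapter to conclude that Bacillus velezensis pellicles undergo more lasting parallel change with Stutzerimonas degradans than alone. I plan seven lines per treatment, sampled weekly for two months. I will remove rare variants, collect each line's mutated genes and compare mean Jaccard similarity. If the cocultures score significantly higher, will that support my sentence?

Pooling every week is the usual route, but it counts mutations seen only once, and those in unshared genes enlarge the union without enlarging the intersection. A frequency cutoff isn't enough. In these pellicles, removing such transients after a 5% cumulative cutoff raises both similarities and leaves the difference nonsignificant, though that doesn't establish equality.

So I'll calculate the gap with everything, then with mutations detected at least twice, permuting whole lines for each test. I'll report both and see whether the gap itself shrinks. My sentence goes in only if the persistent mutations support it.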